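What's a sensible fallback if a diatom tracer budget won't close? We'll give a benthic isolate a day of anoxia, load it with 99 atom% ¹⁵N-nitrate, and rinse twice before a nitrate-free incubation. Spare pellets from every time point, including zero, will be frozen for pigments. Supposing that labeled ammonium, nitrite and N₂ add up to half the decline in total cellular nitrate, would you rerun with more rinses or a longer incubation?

Both options take for granted that what's inside matches what you fed. A reserve that is replenished before it runs out is a blend, though, and tracking just the addition recovers just that proportion of the turnover.

Your cells may keep enough old nitrate to make the reloaded store about half ¹⁴N. Extra rinses clean only the outside, and extra time consumes more of the same blend. You could reproduce the gap and become convinced of a sink that is merely unlabeled product.

Use those time-zero pellets first. Extract at least three by repeated freezing and thawing, measure labeled and total nitrate in each, and divide your summed yields by the labeled fraction. The result shouldn't significantly exceed 100%. If the pellets prove unusable, report the yield based on tracer enrichment as a lower bound, show it across plausible fractions, and measure the starting fraction in your next run.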